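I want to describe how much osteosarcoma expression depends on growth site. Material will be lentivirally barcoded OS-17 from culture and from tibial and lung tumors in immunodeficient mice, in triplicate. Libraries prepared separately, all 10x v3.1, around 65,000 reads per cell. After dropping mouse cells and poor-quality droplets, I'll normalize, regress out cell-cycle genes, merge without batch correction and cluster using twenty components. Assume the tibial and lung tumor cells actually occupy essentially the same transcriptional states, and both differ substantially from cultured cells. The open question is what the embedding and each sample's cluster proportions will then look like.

The embedding responds to differences in captured RNA among the most variable genes. It carries no knowledge of anatomical site, so cells in the same state should become neighbors unless handling adds a consistent signature of its own.

Separate library preparation is the first candidate, since nothing corrects for it. To separate tibia from lung, that variation would have to rival the biological variation within each tumor and track site across the triplicates. With one cell line, one chemistry and similar, ample depth, modest offsets between libraries are more likely. These could tilt a fine cluster toward one sample, but are unlikely to produce nine separate islands.

Tissue processing is a more systematic candidate. Bone may need harsher digestion, inducing FOS, JUN and heat-shock genes, while lung and marrow contribute different ambient RNA. Most of that ambient RNA is murine and is largely excluded by retaining only human genes after alignment to both genomes. Digestion stress could create a small cluster enriched for one site, but displacing most cells would probably require markedly different protocols. Such a cluster would be recognizable from its markers.

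The opposite concern is that the large culture effect could dominate the components and manufacture apparent overlap. It may take the leading few, but twenty leave room for a substantial site effect. If one existed, tibial and lung cells should separate consistently across replicates, especially when reclustered without the cultured cells.

Under the stated assumption, the embedding should therefore show cultured cells in their own region, with tibial and lung cells largely intermingled in another, probably divided into several shared clusters. Culture replicates should fall mostly in clusters containing few tumor cells. All six tumors should populate the same main clusters in broadly similar proportions, provided the states are also similarly abundant, with some variation between mice and no large, reproducible site-specific cluster.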